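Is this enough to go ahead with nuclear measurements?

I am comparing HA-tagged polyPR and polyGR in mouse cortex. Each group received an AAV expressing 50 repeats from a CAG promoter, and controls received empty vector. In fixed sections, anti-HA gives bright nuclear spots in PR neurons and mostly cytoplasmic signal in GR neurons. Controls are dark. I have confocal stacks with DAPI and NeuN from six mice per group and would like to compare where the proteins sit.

Images like these arise when a strong promoter drives plenty of a short tagged protein, fixation holds it in place, and the antibody binds its tag. Short, overexpressed polyPR typically collects in nuclei, often in nucleoli, which fits your spots.

Staining becomes an unreliable guide when polyPR is hundreds of repeats long and expressed from an endogenous promoter. There, both tag and repeat antibodies can miss it, and expression has to be established from transcripts and denatured lysate. You have 50 repeats under CAG, with signal clearly above the controls, so go ahead with ordinary image analysis.

1. Confirm that the stacks share acquisition settings and that the bright spots are not saturated. Code the filenames to hide the groups.
2. Select matching cortical regions in each mouse, choosing fields from the NeuN channel.
3. Outline nuclei with DAPI and neuronal cell bodies with NeuN. Subtract the nucleus from the cell body to obtain the cytoplasm. Exclude cells cut by the edge of the stack.
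4. Measure HA intensity in both compartments of empty-vector neurons. Use these values as background and to set one positivity threshold for all groups.
5. For each positive neuron, subtract the matching background from each compartment's mean intensity and multiply by its volume. Call the nuclear total N and the cytoplasmic total C.
6. Calculate the nuclear fraction as N/(N + C). This remains stable when cytoplasmic signal is close to zero.
7. Average the cells within each mouse, then compare PR with GR using the six animal means per group, for example with Welch's t-test. Give the difference and its confidence interval.

Show representative images beside the empty-vector control with identical display settings. State the repeat length and promoter in the legend, since the localization you report applies to these constructs.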